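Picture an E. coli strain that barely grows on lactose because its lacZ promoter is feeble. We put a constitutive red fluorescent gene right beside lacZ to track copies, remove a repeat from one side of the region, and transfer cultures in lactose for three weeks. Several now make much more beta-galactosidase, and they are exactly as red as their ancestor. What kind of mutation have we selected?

A marker reports only its own dosage. Redness earns nothing on lactose, so a duplication that takes lacZ and leaves its neighbor is still favored. Such duplications need no flanking repeat, and they can outrun rare promoter substitutions. So we can't tell yet. Run qPCR on lacZ and a distant single-copy gene, using clones fresh from selection. Take lacZ Ct minus reference Ct, then subtract the ancestor's difference to get ΔΔCt. With near-perfect efficiencies, copy number is 2^(−ΔΔCt). Sequence those clones' promoters too, and only then name the mutation.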